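"It doesn't match the host, so it must be bacterial." That is the easy mistake when you sequence bacteria mixed with mammalian cells. The leftover reads include repetitive host DNA, which inflates bacterial coverage and can assemble into false plasmids. For suitable bacteria, you can instead recognise their reads by a methylation mark that mammals lack.

Notice what generalises: removing the background you can see doesn't identify what remains.

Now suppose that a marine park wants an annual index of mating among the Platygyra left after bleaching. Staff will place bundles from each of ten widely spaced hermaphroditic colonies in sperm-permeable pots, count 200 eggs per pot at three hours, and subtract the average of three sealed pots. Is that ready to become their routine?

Once again, we are defining something as a leftover, so it inherits everything the subtraction misses. The sealed pots do the work of the host reference, and selfed embryos can slip past them as repeats slip past alignment. The park might be reassured by a population that has stopped interbreeding.

With this coral, a few percent in open pots can be nothing but selfing, even with zero in the sealed ones. Why? Probably colonies differ in self-compatibility, and the barrier weakens with time. The evidence is limited, but selfing that is scarcely visible at three hours can be substantial at six.

So revise the routine. Give every colony its own sealed pot, and read both times. Then get your positive identification, which here can come only from offspring genotypes. Rear isolated embryos for about 36 hours, and compare larvae with adults at several hundred SNPs, looking for alleles the mother lacks. Scale the index by the outcrossed fraction. In any year without genotypes, publish total fertilisation as a ceiling, and say that it could all be selfing.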